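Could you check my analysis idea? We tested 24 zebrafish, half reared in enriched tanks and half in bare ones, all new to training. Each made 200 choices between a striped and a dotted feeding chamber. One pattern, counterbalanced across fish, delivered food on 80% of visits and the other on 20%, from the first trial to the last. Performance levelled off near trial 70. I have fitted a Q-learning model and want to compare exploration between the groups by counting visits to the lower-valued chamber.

The same pattern stayed better for all 200 trials, so your count is suitable.

That score becomes misleading when the payoffs swap. Fitted values then adjust quickly, while the habit of visiting the former favourite can linger for dozens of trials, and those visits get counted as exploration. Your fish never faced a swap. Once they had learned, habit and value pointed to the same chamber, so a lower-valued visit departs from both.

Go ahead as you intended:

1. Extract both fitted values as they stood before each choice.
2. Confirm that both groups have levelled off by trial 70, and start later if either has not.
3. For each fish, divide the number of lower-valued visits after that point by the number of trials in that window, leaving out exact ties.
4. Compare rearing conditions with fish as the unit of replication, allowing for shared tanks, and report the difference with its confidence interval.

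You do not need a separate habit model for this comparison.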